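An optical reading includes every material that emits or absorbs in its channel. In adrenal cells with little calcium indicator, responses divided by resting brightness look unusually small, probably because the cells' natural glow dominates the denominator. The routine normalisation thus leaves the sample's own contribution in, where it resembles physiology.

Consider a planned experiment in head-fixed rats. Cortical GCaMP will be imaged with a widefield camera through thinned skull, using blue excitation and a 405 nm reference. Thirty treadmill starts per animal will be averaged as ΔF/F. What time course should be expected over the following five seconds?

Again the tissue shares the channel, and again division by baseline will not remove it. Here, however, the contributor is blood, a varying absorber, so measuring an unlabelled animal's glow would not suffice.

Expect a neural rise, possibly exaggerated, and then perhaps a dip that could be mistaken for suppression. This suspicion comes from mice, where running produces a fast increase and slow decline through cleared skull even without an indicator. Vessel constriction is the unconfirmed explanation for the increase. The 405 nm correction may not remove the pattern, and a glass window largely removes only its fast part.

To settle the matter in rats, image GFP-only animals with matching expression, thinning and speeds. Apply the same correction and inspect early and late windows. Flat traces would support the correction, while any residual estimates the artifact that GCaMP responses must clearly exceed.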